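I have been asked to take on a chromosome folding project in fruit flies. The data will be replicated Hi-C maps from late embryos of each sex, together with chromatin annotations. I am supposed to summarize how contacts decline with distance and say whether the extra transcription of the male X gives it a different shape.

Most people would first equalize coverage and then call whatever survives an effect of dosage compensation. I need the first half of that, because it rules out depth. But I already expect a difference to survive. At this stage the male X slope is about 0.1 less negative than the autosomal slope over roughly 50–400 kb, while the female X is unshifted.

What else distinguishes that chromosome? Fly homologs pair in somatic cells, and the male X has no partner. Discarding female reads leaves me with a sparser picture of a chromosome that is still paired. Lost pairing is a likely contributor, although compensation might yet explain most or all of the gap. Pairing therefore gets its own column in my sample sheet.

I will start by downsampling the raw reads to matching coverage. Then I will build 25 kb matrices and balance them chromosome by chromosome, ignoring the first two diagonals.

A single slope per chromosome would hide too much, since active chromatin decays more slowly even when it is paired. I will split the bins into active and inactive sets, take the median signal P at each separation s within each set, and fit log P = a + b log s over 50–375 kb. Each male X slope then goes beside its counterparts from the autosomes and the female X, with replicate spread as my yardstick.

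No difference in either set would let me proceed normally, and a difference only in active bins would send me to activity first. In these embryos I expect both sets to move.

I could simulate one polymer with and without homolog tethers, allowing it to refold, to see what pairing might do. I won't subtract the result, as I could be throwing away real compensation.

I will report the slopes by state, leave the shared shift unassigned, and request males with compensation disrupted so that one variable changes while the X remains single.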